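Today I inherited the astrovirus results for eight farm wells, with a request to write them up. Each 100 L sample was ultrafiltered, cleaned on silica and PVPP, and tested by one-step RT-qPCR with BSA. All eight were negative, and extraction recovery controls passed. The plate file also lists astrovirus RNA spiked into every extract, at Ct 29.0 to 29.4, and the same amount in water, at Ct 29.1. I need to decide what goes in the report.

I'll report all eight as not detected and leave the assay alone. When humics survive cleanup, they can delay RNA amplification despite BSA, and then I would add T4 gene 32 protein at 25 ng/µL, checking it against spiked water because its record is limited and mixed. Here, though, the target's own RNA came up within 0.3 cycles of water in every extract, well inside the usual two-cycle limit. There is no meaningful inhibition to relieve, so the negatives stand, and I'll list the spike results beside them.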